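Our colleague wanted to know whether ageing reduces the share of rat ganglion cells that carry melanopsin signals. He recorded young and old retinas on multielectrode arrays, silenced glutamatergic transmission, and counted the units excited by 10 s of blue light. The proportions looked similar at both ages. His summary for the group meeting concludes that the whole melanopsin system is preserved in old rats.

This conclusion outruns the assay. Blockade favours cells whose photocurrent triggers spikes unaided, probably M1. Weaker types could disappear with age without changing his count.

He should begin each new, dark-adapted preparation with a drug-free comparison. Design melanopsin-high and melanopsin-low lights that match for both rat cone opsins, with each bright enough to saturate rods. Interleave ten 10 s presentations of each, allowing 80 s of darkness between them. A unit qualifies if the high light gives extra spikes over the closing 5 s or the next 10 s (p < 0.0025) without a similar excess during the first 0.5 s. Widespread onset differences mean the match or brightness needs attention.

He can then run his existing assay and count every unit that qualifies on either. Neither should be used to confirm the other, as they tend to detect different cells.

The approach comes from mice, where findings differ between labs. He should check it in rats, ideally using melanopsin-deficient tissue, and verify onset matching at both ages. Spectral positives remain putative.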